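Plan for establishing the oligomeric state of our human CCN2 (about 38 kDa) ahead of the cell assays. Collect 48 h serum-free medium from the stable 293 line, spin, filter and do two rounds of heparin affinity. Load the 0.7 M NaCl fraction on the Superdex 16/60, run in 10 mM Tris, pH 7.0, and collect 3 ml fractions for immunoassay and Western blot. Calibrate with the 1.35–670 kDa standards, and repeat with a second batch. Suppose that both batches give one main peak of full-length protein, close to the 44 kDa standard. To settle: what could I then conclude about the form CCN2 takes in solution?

Elution position measures size only if the protein does not interact with the column. Here, 10 mM Tris provides an ionic strength of roughly 0.01 M, against the usual 0.15 M, so electrostatic interactions reach about four times farther. Superdex carries a few negative charges, and CCN2 is a basic, heparin-binding protein that is likely to be retarded by them. The acidic 44 kDa standard, ovalbumin, would instead tend to be repelled and elute early. Both effects make CCN2 appear smaller.

The 0.7 M NaCl in the sample offers little protection. On this roughly 120 ml column, salt emerges near 110 ml, whereas a 44 kDa protein emerges near 80 ml, assuming Superdex 200. CCN2 therefore leaves its salt behind early in the run.

The required error is small. A 76 kDa dimer would elute only roughly 6–8 ml before that standard, or two to three fractions. A delay of about 10% could thus place a dimer at the monomer position, which is quite plausible in this buffer. A second batch would reproduce the same bias. Low salt could also change self-association, so the species on the column need not be the one in culture medium.

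The result would show one main, reproducible peak of full-length CCN2, compatible with a monomer but not establishing one. Sample and standards should be rerun with 0.15 M and 0.5 M NaCl, checking recovery and collecting smaller fractions. Earlier elution with salt would suggest retardation. Multi-angle light scattering or sedimentation equilibrium at physiological salt would settle the oligomeric state.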